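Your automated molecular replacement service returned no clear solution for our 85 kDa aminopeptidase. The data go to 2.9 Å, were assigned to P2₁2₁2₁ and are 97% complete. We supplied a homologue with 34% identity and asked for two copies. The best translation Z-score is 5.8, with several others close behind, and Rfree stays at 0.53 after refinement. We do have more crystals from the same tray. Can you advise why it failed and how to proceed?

My best bet is that the search model is too different from your protein. At 34% identity and 2.9 Å a whole homologue is marginal, and aminopeptidases of this size often have domains that open and close. A Z-score of 5.8 with close rivals and an Rfree of 0.53 mean there is no solution yet, so further refinement won't help.

Make an AlphaFold prediction of your own sequence, remove residues with pLDDT below 70, convert the confidence values to B factors, and split it into domains. The program phenix.process_predicted_model does all of this. Search in Phaser with the largest domain first, then add the others. An ensemble of superposed homologues with loops trimmed is a good alternative.

Next comes the space group, since screw axes are easily misassigned when axial reflections are missing. Have Phaser test all eight primitive orthorhombic possibilities in the same run. Also check the copy number, because two copies at 50% solvent need a cell of about 1.7 million cubic ångströms. Search for one first and see whether each addition raises the log-likelihood gain.

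Before launching, spend five minutes on Xtriage. An off-origin Patterson peak above about 20% of the origin indicates translational pseudosymmetry, which needs Phaser's correction and can mimic screw absences. Twinned intensity statistics would suggest a monoclinic crystal with beta near 90°, in which case reprocess and try P2₁ along each axis. Check too that the missing 3% isn't mainly strong low-resolution reflections.

A real solution should stand clear of the rest, with a Z-score above 8 and sensible packing. Rfree should head below about 0.45 after rigid-body refinement and 50 to 100 jelly-body cycles.

If that fails, screen for a crystallised contaminant with SIMBAD or ContaMiner and run washed crystals on a gel. Then use the spares for better data. If yours is a zinc enzyme, collect high-multiplicity data just above the zinc edge, near 1.28 Å, as the sites can confirm a weak solution and support MR-SAD.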